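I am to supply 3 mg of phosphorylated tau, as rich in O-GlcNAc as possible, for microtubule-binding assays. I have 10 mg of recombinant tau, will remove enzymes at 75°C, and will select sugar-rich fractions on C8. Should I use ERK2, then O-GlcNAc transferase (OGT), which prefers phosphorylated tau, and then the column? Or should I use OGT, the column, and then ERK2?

Heating would worry me with most proteins, but tau has no fold to lose. More important is that one route makes the sample diverse before sorting it by a slight difference. When molecules already elute at many slightly different times, a small extra shift can vanish among them.

ERK2 creates such a spread of phosphoforms, which is probably why C8 gives no detectable O-GlcNAc enrichment of phosphorylated tau. The first route would leave me with crude occupancy, and I might underrate the sugar's effect on binding.

I'll take the second, since C8 does enrich unphosphorylated tau. That forfeits only about a 1.4-fold boost in glycosylation, and ERK2 adds roughly 17–19 phosphates with or without sugar. I'll glycosylate for three days at 31°C, collect narrow fractions, and choose the richest by MALDI-TOF. The poor ones get desalted, glycosylated and fractionated again, which should bring me to about 3 mg averaging two GlcNAc. Only that combined, desalted pool will meet ERK2.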